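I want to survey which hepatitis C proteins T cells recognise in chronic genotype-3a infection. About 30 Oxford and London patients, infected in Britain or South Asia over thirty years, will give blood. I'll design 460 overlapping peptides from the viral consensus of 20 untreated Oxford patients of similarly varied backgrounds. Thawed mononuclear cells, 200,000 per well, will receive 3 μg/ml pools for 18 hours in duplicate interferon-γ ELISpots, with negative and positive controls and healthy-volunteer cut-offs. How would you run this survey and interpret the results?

I would run it as you propose and read it as a survey of which proteins elicit detectable interferon-γ responses in chronic 3a infection.

Group the 460 peptides into pools by protein, splitting the larger ones. Rest the thawed cells, check viability, and fix the positivity rule beforehand, for example the healthy-volunteer mean plus three standard deviations after background subtraction. For each protein, report the proportion of patients responding and the spots per million cells. Then resolve positive pools to single peptides, using CD8 depletion to identify the responding subset.

The consensus is a suitable reagent. It would flatter your detection rate if the sequence donors and test patients shared one recent outbreak strain, but infections acquired in Britain and South Asia over thirty years represent many separate transmission chains. A consensus from 20 similarly varied patients should sit near the centre of subtype 3a diversity, without being unusually close to anyone's virus.

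Expect modest responses and a fair number of patients with none, because circulating virus-specific T cells are scarce and often exhausted in chronic infection. At 200,000 cells per well, each spot represents five per million, so a negative means that any response is below your detection limit. With 30 patients, a response frequency near 50% has a margin of roughly 18 percentage points either way. That is enough to identify the commonly recognised proteins, though not to rank close contenders.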